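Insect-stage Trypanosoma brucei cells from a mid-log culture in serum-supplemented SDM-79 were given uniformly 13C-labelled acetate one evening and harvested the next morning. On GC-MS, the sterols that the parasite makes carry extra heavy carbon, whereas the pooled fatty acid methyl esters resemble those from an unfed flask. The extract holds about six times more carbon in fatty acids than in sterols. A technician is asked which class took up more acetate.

Measure incorporation with [1-14C]acetate, because enrichment cannot rank these classes. Excess 13C equals tracer carbon divided by pool carbon. Equal incorporation into a sixfold larger pool therefore gives a sixth of the excess, which natural background scatter can conceal. Serum lipids enlarge that pool without bringing tracer.

Radiocarbon has negligible background, so counts equal retained acetate multiplied by specific activity, regardless of pool size. Separate the classes by thin-layer chromatography and rearrange: nmol retained = band dpm ÷ medium dpm per nmol of acetate. Normalise to time and cell number, and expect similar amounts in both.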